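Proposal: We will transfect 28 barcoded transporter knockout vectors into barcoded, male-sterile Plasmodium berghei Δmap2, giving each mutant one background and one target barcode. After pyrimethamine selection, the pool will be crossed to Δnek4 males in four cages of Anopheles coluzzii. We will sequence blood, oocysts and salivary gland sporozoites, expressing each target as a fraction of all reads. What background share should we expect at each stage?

Review: A deletion chosen to stop one process is being carried through several others. Because processes share machinery, such changes often do more than intended, and the extra damage gets misattributed. In the fly receptor Robo3, a domain swap meant to prevent cleavage fails to do so and destroys binding to a helper protein, so weak signalling could be wrongly blamed on lost cleavage.

Your deletion is meant only to remove males, but it also passes into the offspring. Inheritance predicts 50% throughout, provided it is harmless there. Any shortfall will inflate all your target fractions and could conceal modest defects.

With Δmap2, expect a tight 50% in blood, then a lower, widely varying share in oocysts and sporozoites. Defective sporozoite development is suspected, though the evidence is limited. Build the pool in Δhap2 and pilot the cross, sampling midguts about 12 days and glands 21 days after feeding. For each replicate, divide background reads by background plus target reads, and change donors if that share sinks or scatters more than in blood. Score targets against target reads only.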